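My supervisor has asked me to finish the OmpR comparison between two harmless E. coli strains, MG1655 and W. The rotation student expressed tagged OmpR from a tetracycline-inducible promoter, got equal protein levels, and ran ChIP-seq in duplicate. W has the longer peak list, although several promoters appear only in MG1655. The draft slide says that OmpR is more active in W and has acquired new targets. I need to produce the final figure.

I can't get activity from list length. With some regulators, less phosphorylation means weaker promoter peaks but more peaks elsewhere, while others lose binding altogether. Equal protein still allows a roughly fivefold phosphorylation gap, so either list could be incomplete.

I'll therefore repeat both strains side by side at 50 and 200 ng/ml anhydrotetracycline, with replicates and untagged and uninduced controls, and verify that protein climbs. For each culture I want the Phos-tag fraction, shifted over shifted plus unshifted, from chilled, unboiled lysate run beside a heated sample.

My figure will plot each site's enrichment in W against MG1655, with one panel per dose, promoters colored separately, and phosphorylation printed alongside. Anything clearing the same thresholds in each strain, at whichever dose, counts as shared. I'll look for the rest at a looser cutoff.

Other groups have had mixed results, and extra induction may not recover everything. I'll test OmpR's behavior by repeating ChIP-seq without the EnvZ kinase in whichever strain is more phosphorylated. Until then, "new targets" comes off the slide.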